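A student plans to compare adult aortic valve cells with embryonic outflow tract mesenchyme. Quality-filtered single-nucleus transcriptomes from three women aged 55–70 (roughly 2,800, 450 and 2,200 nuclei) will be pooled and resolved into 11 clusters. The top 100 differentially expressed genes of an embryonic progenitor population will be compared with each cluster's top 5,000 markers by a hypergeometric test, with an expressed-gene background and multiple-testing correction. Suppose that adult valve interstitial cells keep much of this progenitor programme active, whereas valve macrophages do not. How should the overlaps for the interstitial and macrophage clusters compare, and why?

The first consideration is whether a list of 5,000 markers is so long that the overlap saturates. With a background of roughly 15,000 expressed genes, each list covers a third of the total, so about 33 of the 100 progenitor genes would appear by chance, with a standard deviation near 5. After correction across 11 clusters, significance requires roughly 46 genes. A substantially retained programme might give 60 to 80, which is about six to ten standard deviations above chance. Enrichment is capped at threefold, but there is ample room for a clear result.

A second concern is that few clusters have 5,000 strong markers, so the bottom of each list will contain weak or noisy genes. The 5,450 nuclei average about 500 per cluster, and a macrophage cluster may be smaller. Noise mostly contributes the chance overlap that the test already allows for. A preference for well-detected genes could add several more, but is unlikely to close a gap of around 30. This assumes markers are ranked by upregulation, as usual, since including downregulated genes would count the programme's absence as a match.

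Finally, interstitial cells may make up much of the sample, so a programme shared among their clusters will look weaker when each is compared with all remaining nuclei. That comparison still includes endothelial and immune cells, however, and a generous cutoff retains modestly enriched genes. Macrophages, compared with a largely interstitial remainder, will rank these same genes low.

The interstitial clusters should therefore show larger, significant overlaps, plausibly 60 or more genes, while macrophages should fall near or below the chance level of roughly 33 and show no significant enrichment. The difference arises because retained progenitor genes rank among interstitial markers. It supports a shared expression programme, although it does not by itself establish descent.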